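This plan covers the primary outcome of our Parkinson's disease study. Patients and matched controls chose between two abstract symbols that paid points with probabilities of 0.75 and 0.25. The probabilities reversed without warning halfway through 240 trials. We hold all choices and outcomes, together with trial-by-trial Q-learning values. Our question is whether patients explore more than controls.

We will not equate choosing the lower-valued symbol with exploring. After reversal, that symbol is usually the one a participant has practised choosing, so stronger habit alone inflates the count. Restricting analysis to trials after the values cross leaves this problem intact, since habit can linger for dozens more.

We will define each participant's old favourite from pre-reversal choices. Using pre-choice values, we will report post-reversal rates of choosing old when it is valued lower, and new when it is valued lower, with both denominators. The lower-value rate at the pre-reversal plateau will be our cleaner exploration measure. An excess confined to the old symbol after reversal will suggest habit or slow relearning.

We will also fit P(old) = logistic(βΔQ + κΔH), taking differences as old minus new. Each symbol's trace starts at zero and follows H ← H + η(c − H), with c = 1 if chosen, otherwise 0, and η estimated. Cross-validated hierarchical models will compare group differences in randomness (lower β), habit (higher κ) and learning rates.

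Because this is not a validated correction, we will analyse simulated habit-only and randomness-only differences on our schedule. If they are indistinguishable, we will report a "lower-value choice rate" with both interpretations.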